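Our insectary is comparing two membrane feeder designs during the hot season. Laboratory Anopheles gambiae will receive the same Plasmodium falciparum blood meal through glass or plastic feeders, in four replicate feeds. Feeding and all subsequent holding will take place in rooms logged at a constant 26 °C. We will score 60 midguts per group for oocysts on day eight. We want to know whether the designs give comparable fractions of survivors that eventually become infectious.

Oocyst prevalence will serve as the estimate of eventual sporozoite prevalence. That substitution fails when mosquitoes are held above 28 °C, where many established infections never reach the salivary glands, and it may also fail near the cold limit. Our mosquitoes remain at 26 °C regardless of the season. At that temperature, nearly every oocyst-positive mosquito of this laboratory pairing becomes gland-positive if it lives long enough, so we need no correction or additional series of gland dissections.

For each feeder design and feed, we will divide the number of positive midguts by the number examined and report a 95% binomial confidence interval. We will compare designs by logistic regression, with oocyst presence as the outcome, feeder design as the predictor and feed as a blocking factor. The main result will be the estimated difference in prevalence with its confidence interval, which shows how large a difference remains compatible with the data.

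Deaths will be tabulated separately. Conclusions will concern the share of survivors expected to carry sporozoites and will not extend to transmission per bite.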